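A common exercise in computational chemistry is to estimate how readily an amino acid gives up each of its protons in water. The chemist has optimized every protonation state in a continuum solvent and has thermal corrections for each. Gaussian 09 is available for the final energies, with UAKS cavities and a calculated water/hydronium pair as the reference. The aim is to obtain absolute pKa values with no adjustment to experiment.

A quick IEF-PCM calculation can put these values about two units too high. Electron density leaks outside the cavity, especially for anions and zwitterions, and solvent models treat it differently. Use D-PCM with explicit escaped-charge compensation for every species, including water and hydronium. Specify `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the PCM section, and keep this moderate basis. Expect roughly half a unit to one unit less error, apparently through reduced upward bias. Without `ICOMP=4`, the advantage disappears. The evidence covers only amino acids, so check known analogues first.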